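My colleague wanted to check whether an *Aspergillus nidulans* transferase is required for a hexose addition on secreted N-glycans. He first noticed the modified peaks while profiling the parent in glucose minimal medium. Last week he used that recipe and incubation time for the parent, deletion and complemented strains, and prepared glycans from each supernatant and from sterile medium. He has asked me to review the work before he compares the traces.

The design is sound, and he can compare the traces as planned. A defined medium misleads when it leaves the parent without the product, as minimal medium does for Och1-dependent glycans in *A. fumigatus*. Matching profiles then say nothing about enzyme activity. Here, however, he discovered the peaks under the same conditions he has just used, so a second medium is unnecessary. He should attribute to the gene those parental peaks that disappear on deletion, reappear on complementation and are absent from the sterile control.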